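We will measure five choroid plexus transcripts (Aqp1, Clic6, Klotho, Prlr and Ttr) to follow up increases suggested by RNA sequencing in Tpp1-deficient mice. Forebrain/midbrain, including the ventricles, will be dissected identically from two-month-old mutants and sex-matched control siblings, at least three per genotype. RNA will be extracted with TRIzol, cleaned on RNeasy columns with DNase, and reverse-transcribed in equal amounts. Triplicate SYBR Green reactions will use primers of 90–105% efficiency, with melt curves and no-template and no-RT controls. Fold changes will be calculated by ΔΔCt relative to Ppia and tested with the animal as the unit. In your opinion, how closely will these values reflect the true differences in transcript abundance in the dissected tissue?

The main technical sources of error are well covered. DNase and no-RT controls address genomic DNA, while melt curves and no-template controls reveal unwanted products. Efficiencies of 90–105% introduce only modest error for small Ct differences: a true twofold change would read as roughly 1.9- to 2.1-fold. Testing animals rather than wells gives the right measure of uncertainty.

The assumption worth weighing is that Ppia, the only reference, is unaffected by genotype, since any shift would pass into all five ratios. To manufacture a twofold increase, Ppia would have to halve across the whole forebrain/midbrain sample. It is an abundant transcript expressed in neurons and glia alike, so moderate changes in cell composition should barely move it. At two months, these mice are also well short of end-stage disease, and early changes in particular cell populations would be heavily diluted in so large a piece of tissue. A drift of 10–20% would alter the ratios by a similar small amount, mattering only for marginal effects. Because equal amounts of RNA are reverse-transcribed, a large shift would also be visible in the raw Ppia Ct values you will already have. I see no good reason to expect one.

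All five targets are enriched in choroid plexus, so their abundance depends partly on how much plexus each sample contains. Identical dissection including the ventricles limits that variation, and the assay will faithfully measure what is in the collected tissue. With as few as three animals per genotype, variation between samples will probably set the width of the confidence intervals.

I would expect the values to reflect the true relative abundances in the dissected tissue closely, with technical error of roughly 20–30%. Differences of twofold or more should be captured reliably in direction and approximate size, and normalising to Ppia is unlikely to change the conclusion.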